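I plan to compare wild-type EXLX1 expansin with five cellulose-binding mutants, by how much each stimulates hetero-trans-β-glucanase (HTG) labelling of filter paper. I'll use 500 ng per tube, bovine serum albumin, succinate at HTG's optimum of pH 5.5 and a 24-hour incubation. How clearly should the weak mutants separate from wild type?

Best answer: Your ranking depends on the gap between helped and unhelped enzyme, but your buffer was chosen for the enzyme alone. High activity doesn't ensure a wide gap, and when the gap closes, every variant scores alike.

Expect little separation. Wild-type EXLX1 itself gives no significant stimulation at pH 5.5, so you might call a crippled mutant as good as wild type. Why this happens is unknown.

Pick the pH by wild type's contrast with buffer. Stimulation is strongest at 4.5 and moderate at 6 and 6.8, so test those and 5.5 in triplicate, subtract inactive-HTG blanks, and take the best reproducible ratio. Then read the mutants against a wild-type dose curve run alongside, as the response may not be linear. Leave albumin in at 0.33 mg/ml. True stimulation tolerates a large excess, and without it a dead mutant might score just for being protein.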